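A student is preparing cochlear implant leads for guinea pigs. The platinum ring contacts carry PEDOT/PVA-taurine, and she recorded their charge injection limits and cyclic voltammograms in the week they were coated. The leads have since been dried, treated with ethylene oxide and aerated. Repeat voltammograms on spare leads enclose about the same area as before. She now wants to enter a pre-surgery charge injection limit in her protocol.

She should fully rehydrate the sterilised spares, pulse test them and enter the new limit.

**1. Why are the matching voltammograms insufficient?**

They reflect charge stored during a slow sweep, whereas stimulation demands charge within a fraction of a millisecond. Drying and ethylene oxide can reduce the pulse limit while storage initially looks intact. Her earlier number could therefore permit too much charge.

**2. How does she obtain the replacement value?**

She soaks the spares in buffered saline for 24 hours and applies charge-balanced biphasic pulses with her original settings. She subtracts the access voltage from the final cathodic voltage and turns up the current until the remainder is −0.6 V versus Ag/AgCl. That current times phase width, divided by the ring's geometric area, is her baseline. Polarisation still needs checking in the cochlea.

**3. Could she simply deduct a standard percentage?**

No, because the evidence is slim and indicates only a likely direction. Dividing each lead's new mean limit by its old one shows how much her own coating retained.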